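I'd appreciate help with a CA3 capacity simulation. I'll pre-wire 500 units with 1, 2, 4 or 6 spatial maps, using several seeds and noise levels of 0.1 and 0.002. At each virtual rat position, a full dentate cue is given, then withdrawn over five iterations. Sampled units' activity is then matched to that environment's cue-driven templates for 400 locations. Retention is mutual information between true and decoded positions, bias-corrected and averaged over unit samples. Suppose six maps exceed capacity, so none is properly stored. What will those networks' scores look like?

The tempting expectation is that unstored maps give no information. The score, however, measures whether final activity depends on the cued position, which can happen without storage. Each step therefore needs checking for what else it contributes.

The dentate cue does more than trigger retrieval: it writes a position-specific pattern into CA3. The templates come from that same cue, so any surviving trace will match them. Gradual withdrawal keeps supplying position during the five iterations, leaving little or no time for unsupported activity to lose it. This trace would be negligible only if the network forgot its starting state almost immediately.

The recurrent weights also do more than store maps. When overloaded, they typically create a rugged landscape with many spurious stable states. Nearby cues tend to settle into similar states, often still overlapping the starting pattern. Mutual information credits that consistency even when the decoded position is wrong. Only collapse into one common state, silence or thorough randomisation would remove it. Noise of 0.002 should do little to dislodge such states, while 0.1 may erode them more, depending on the activity scale.

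Bias correction removes information arising from limited sampling, but this dependence is real and will survive both correction and averaging. With a ceiling of about 8.6 bits for 400 locations, merely distinguishing four to eight regions would yield two to three bits.

The six-map networks will therefore probably score well above zero, rising with the number of units sampled and possibly approaching the lighter loads, particularly at low noise. A clear collapse at capacity should not be expected. To measure storage, the same cues should be tested with shuffled weights and in an environment never wired in, following activity for many cue-free iterations. Retention is the advantage over those baselines, supported by small decoding errors and a localised activity bump in the correct map.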